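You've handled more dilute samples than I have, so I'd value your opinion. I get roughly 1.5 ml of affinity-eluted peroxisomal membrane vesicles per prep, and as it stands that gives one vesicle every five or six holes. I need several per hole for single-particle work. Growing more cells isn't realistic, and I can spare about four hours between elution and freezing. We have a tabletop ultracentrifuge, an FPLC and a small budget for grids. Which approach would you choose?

I'd concentrate the vesicles on the grid, by adsorbing them to a continuous support film after a cleanup and a modest reduction in volume. You need about 20 times more per hole, which is hard to reach by concentration alone without heavy losses. Vesicles tend to avoid open holes, and a film holds them there during blotting.

Buy holey grids coated with 2 nm continuous carbon. Take the eluate down to 0.5 ml in a prerinsed 100 kDa concentrator at about 2,000 g and 4 °C, mixing every few minutes. Spin at 10,000 g for 2 minutes, run it over a Superose 6 equilibrated beforehand in plain buffer, and concentrate the void peak to 150 to 200 µl, or as little as 30 µl if recovery is low. Directly concentrated affinity eluates can give poor contrast, probably from small contaminants that build up with the vesicles. The column separates these out, along with any glycerol or elution peptide. Keep some starting material back in case the filter or column takes too much.

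Glow discharge the grids gently, for about 10 seconds, apply 3 to 4 µl, and leave it in the chamber at 4 °C and full humidity before blotting for around 3 seconds. I'd compare one minute, five minutes, and three successive two-minute applications, wicking from the side between them without letting the grid dry. Duplicates take only six grids, and the whole procedure should just fit your four hours. A quick negative stain before and after concentrating will reveal any serious loss or clumping.

Carbon adds background, so if your target is small or barely protrudes from the membrane, switch to graphene oxide once the loading works. It is more transparent, although coverage is less consistent, and you can coat grids cheaply yourself.

If the vesicles stick to the filter or flatten on the support, use the ultracentrifuge. Spin at 100,000 g for 45 minutes, mark where the pellet should be because it may be invisible, and let it soften in 25 to 30 µl on ice for half an hour before resuspending. That gives up to 50-fold concentration for ordinary holey grids, at some risk of aggregation. The column's benefit and losses are uncertain for your vesicles, so freeze some pre-column material at matched concentration too, and skip the FPLC in future if it images as well.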